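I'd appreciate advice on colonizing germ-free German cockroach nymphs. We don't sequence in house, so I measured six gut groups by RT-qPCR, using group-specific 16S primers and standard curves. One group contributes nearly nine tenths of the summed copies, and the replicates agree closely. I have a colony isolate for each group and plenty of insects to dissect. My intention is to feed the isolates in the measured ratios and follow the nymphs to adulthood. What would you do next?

I would rerun those assays on bead-beaten DNA from replicate gut pools, without reverse transcription. Your present numbers count rRNA molecules, and however precise they are, cells differ widely in how many they hold. The apparent giant could be a modest leader or even a runner-up. Overfeeding it could turn a useful set of isolates into one that nymphs survive less well than having no bacteria.

Convert the DNA copies into fractions within each pool, average them, and divide each mean by the sum for the chosen groups. Run a total-bacteria assay too, and add members if your leader's share far exceeds its natural range. Wash separately grown cultures into nutrient-free buffer at equal viable density. Combine volumes by share, dosing according to plate counts of the colony's food.

Treat this recipe as provisional, since gene copy number and dead cells affect DNA, and labs' experiences conflict. Test survival and weight in replicate jars alongside natural-community and germ-free nymphs, then culture survivors' guts. Should it disappoint, try less of the dominant isolate before changing the membership.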